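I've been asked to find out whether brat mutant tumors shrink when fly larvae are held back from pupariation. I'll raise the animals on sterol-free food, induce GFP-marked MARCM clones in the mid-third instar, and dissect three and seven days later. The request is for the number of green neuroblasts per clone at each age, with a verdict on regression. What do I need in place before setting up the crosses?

My count will fall if cells disappear, but it will also fall if they stay and stop being green. That can happen in late-induced neuroblast tumors in long-lived larvae, where cells look quiescent and lose GFP while keeping Miranda. Whether brat clones do this is unknown, so I'll build in a check.

First, I need uninduced siblings on the same food, dissected on the same days. Normal aged neuroblasts also carry Miranda, and most are small, with nuclear staining and extensions. Neither the stain nor the shape will tell me that a cell belongs to a clone.

I'll fix for at least five minutes in 4% formaldehyde/PBS, then stain in 0.5% Triton/PBS with mouse anti-Miranda at 1:50 and chicken anti-GFP at 1:1000. Rabbit anti-phospho-histone H3 at 1:500 will show division.

The step that matters most is reading Miranda across the tissue with no GFP mask. Outlining the green regions first would discard the very cells I'm looking for.

Then I'll compare the two counts on days three and seven. If they agree, GFP is enough. If both drop, I'll test for death and differentiation. If the uninduced siblings have clusters too, I'll need an independent marker of clone membership. If clusters appear only after induction and gain GFP-negative cells, I'll count by Miranda.

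In that last case, my first attempt will be to induce sparsely, take each contiguous cluster of extra Miranda-positive cells as one clone, and leave out normal neuroblasts by their positions in the matched controls. For every condition and day, I'll also report GFP-positive cluster neuroblasts divided by all cluster neuroblasts.

So I'll order the antibodies and set up the sibling vials now. The green counts go into my notebook as minimums until the comparison is done, and I'll write "regression" only if the Miranda-positive cells decline too.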